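Lock one part of a model at the wrong value, and the adjustable parts inherit the mistake.

Crystallographers meet this when they model product formed inside an enzyme crystal using the pose of product soaked in. The poses can differ, and the leftover density gets mistaken for an intermediate.

Brain imagers meet it when they set the blood-flow signal from cerebrospinal fluid to zero. The fluid does carry signal, which then inflates the estimate for adjacent grey matter.

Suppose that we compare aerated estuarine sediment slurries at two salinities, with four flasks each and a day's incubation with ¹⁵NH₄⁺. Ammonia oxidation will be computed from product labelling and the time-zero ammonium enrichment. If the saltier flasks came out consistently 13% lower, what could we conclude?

Enrichment is locked here, like the pose or the zero, so the rate inherits any drift. If saltier sediment releases more unlabelled ammonium, its oxidation will falsely appear slower. Unequal dilution probably creates such decreases in lake water, and needs checking in sediment.

Even with tight replicates and linear kinetics, 13% would not demonstrate inhibition. Proceed as follows.

1. Measure ammonium enrichment at about four times, including zero, and divide by its time average.
2. Alternatively, follow isotope dilution in matched ¹⁵NO₂⁻ flasks. Verify that label leaving nitrite reaches nitrate, since sediment has other nitrite sinks.
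3. Claim inhibition only if it persists. Without either check, report apparent rates and state that altered oxidation cannot be distinguished from altered dilution.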